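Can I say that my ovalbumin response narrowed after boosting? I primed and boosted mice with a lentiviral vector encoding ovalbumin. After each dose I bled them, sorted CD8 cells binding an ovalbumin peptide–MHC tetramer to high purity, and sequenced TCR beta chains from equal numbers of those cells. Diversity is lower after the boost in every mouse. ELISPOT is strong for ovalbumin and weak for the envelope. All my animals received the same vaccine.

Yes, you can, for that epitope.

The time to worry is when the libraries come from unsorted blood. There, an empty vector can lower diversity about as far as the vaccine does, perhaps tenfold, however strongly ELISPOT favors the insert. You would then need to sequence matched empty-vector animals, and you might find clones above 1% and V/J usage more informative than diversity.

Your libraries, however, came from tetramer-binding cells. T cells responding to the particle or to production residues were left behind at the sorter, so they cannot account for your result. You don't need an extra group for this claim.

Carry on with the ordinary paired analysis. Bring the libraries to the same depth, calculate D = exp(−Σ p ln p) from the clonotype frequencies, and take log10(D_boost/D_prime) for each mouse. Report the mean with its confidence interval, along with your sort purity and cell counts. If the interval lies below zero, write that the repertoire recognizing this ovalbumin epitope became less diverse after boosting.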